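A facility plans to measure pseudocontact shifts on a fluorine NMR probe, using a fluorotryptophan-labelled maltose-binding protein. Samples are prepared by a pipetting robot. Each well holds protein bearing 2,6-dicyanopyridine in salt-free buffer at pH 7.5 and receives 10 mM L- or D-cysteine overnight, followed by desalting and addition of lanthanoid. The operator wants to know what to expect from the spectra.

**1. How do the shifts arise?**

They come from a lanthanoid held in a site formed when cysteine condenses onto both nitriles.

**2. Will these wells contain that site?**

Probably not. The condensation is much slower than related cyanopyridine chemistry implies. Expect dilute cysteine to convert neither nitrile overnight without salt, and only one with it.

**3. What should the robot dispense?**

It should deliver final concentrations of **0.5 M cysteine and 300 mM NaCl**, plus 10 mM TCEP, at pH 7.5. After 30 minutes at 25 °C, confirm that the conjugate has gained 208 Da.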